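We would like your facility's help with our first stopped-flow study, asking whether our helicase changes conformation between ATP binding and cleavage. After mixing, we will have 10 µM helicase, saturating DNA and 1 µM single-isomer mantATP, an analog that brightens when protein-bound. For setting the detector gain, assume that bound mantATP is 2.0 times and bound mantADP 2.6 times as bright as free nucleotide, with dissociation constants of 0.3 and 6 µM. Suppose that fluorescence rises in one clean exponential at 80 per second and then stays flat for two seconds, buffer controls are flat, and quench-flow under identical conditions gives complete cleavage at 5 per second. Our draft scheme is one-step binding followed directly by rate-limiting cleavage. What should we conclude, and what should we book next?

A single rise followed by a plateau looks like binding with nothing further before cleavage. That reading requires later steps to change the signal, and you have a way to check this. Cleavage at 5 per second finishes well within your trace, and bound mantADP is brighter than bound mantATP, so why is there no second rise?

Inactive enzyme is ruled out by the quench-flow. Bleaching would have to match the missing rise in size and rate, and the flat controls argue against it. But expecting a rise also assumes that the nucleotide stays bound, and 10 µM helicase saturates only the substrate.

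With a dissociation constant of 0.3 µM, about 97% of mantATP is bound, giving a signal of 1.97 relative to free nucleotide. At 6 µM, about 61% of mantADP is bound, giving 0.61 × 2.6 + 0.39, or 1.98. The brighter product and its partial release cancel almost exactly. Provided release is fast compared with cleavage, no hump would appear either.

Your plateau therefore conceals both cleavage and dissociation, and it cannot show that nothing else happens. The draft scheme fits, but so does a conformational change that is fast, optically silent, or itself the 5 per second step ahead of rapid chemistry. Even the 80 per second phase could include an isomerization, since one concentration cannot distinguish that from simple binding.

Changing the helicase concentration would break the cancellation and test the fast phase together. At 5 µM, I predict a slow fall from about 1.93 to 1.69, and at 40 µM a slow rise from about 1.99 to 2.39, both near 5 per second. I am fairly confident of those directions, given your constants. A fast rate that levels off with concentration would support an additional step, while a linear dependence would fit simple binding without excluding a silent change.

Leave the conformational question open, and book a stopped-flow series at 5, 10, 20 and 40 µM helicase, keeping mantATP at 1 µM and DNA saturating.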